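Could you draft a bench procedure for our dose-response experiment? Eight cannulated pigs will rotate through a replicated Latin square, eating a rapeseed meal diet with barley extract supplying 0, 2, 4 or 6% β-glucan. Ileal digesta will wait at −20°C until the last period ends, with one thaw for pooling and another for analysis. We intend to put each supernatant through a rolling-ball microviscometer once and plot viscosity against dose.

Plan on two runs per supernatant, with a heating step between them. At about 6% β-glucan from barley extract, twice-thawed pig ileal digesta gives a supernatant barely thicker than the control. Heat both, and it reads several times to nearly a hundred times the control. A rolling-ball instrument receives the same thawed liquid as any other, so a single run risks a flat curve that you would mistake for an inactive supplement.

1. Give all samples the same storage and thawing routine.
2. Centrifuge at 12,000 × g for 10 minutes, keeping enough supernatant for two fills.
3. Measure it unheated at 20°C, with the density your instrument needs to calculate viscosity.
4. Hold the supernatant at 80°C for 10 minutes in a tightly capped tube. Include every zero-dose sample, since controls roughly double too.
5. Cool to 20°C and measure again. Have a ball and capillary for thicker liquids ready, and record the angle. Shear rate varies with rolling speed, so your values may not match those from a rotational instrument.
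6. Plot and report two curves, allowing for pig and period. Test each heated dose against the heated zero dose.

The response at 2% and 4% is not established, so paired readings are your starting point there, and the two curves will show whether the gap extends to those doses.

It is also unsettled which curve lies closer to conditions in the ileum. During the first period, split a few fresh samples from each diet. Read one portion immediately and the other after your full storage routine, each before and after heating. Let a stored reading represent the gut only if it agrees with the fresh, unheated one.

Book the instrument for that first collection day, and budget two runs for every stored sample.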